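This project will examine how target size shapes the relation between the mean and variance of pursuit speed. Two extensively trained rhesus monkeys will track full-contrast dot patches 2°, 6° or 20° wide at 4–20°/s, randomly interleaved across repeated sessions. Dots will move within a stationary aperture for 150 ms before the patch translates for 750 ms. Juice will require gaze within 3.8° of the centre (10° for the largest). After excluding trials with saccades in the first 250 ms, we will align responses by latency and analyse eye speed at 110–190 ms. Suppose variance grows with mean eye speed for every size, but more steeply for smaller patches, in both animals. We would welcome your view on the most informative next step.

I start with dot motion, which becomes a speed estimate, is multiplied by a visuomotor gain, and emerges as eye speed. Could some trials drop out of that chain altogether? Pooled non-responses would add variance proportional to the squared mean, imitating a steeper slope. For example, 5% failures would add roughly 0.05 to the squared coefficient of variation, which would matter. But extensively trained monkeys working for juice with full-contrast targets should rarely fail. Complete failures would also lack a latency to align, and would usually produce a catch-up saccade or lose the reward. A glance at the single-trial distributions should suffice.

Next I consider what the analysis leaves behind. Saccade rejection could trim the distributions, but the initially stationary aperture limits position error and hence early saccades. Alignment removes most timing jitter, and the window largely precedes feedback. I would therefore accept the size effect as real.

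That leaves its origin. A fixed gain scales mean and standard deviation together, so lower gain alone cannot steepen the relation. Smaller patches could give noisier speed estimates, or gain itself could fluctuate. With independent noise sources, variance divided by squared mean is approximately the squared sensory Weber fraction plus gain variance divided by squared mean gain.

My next step would be to fit those alternatives to the existing data, asking whether one shared gain-noise term and each size's measured gain predict held-out conditions. Since size-dependent sensory noise could mimic that fit, I would then vary gain with the stimulus fixed, for example through speed expectation, and test the predicted slope change.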